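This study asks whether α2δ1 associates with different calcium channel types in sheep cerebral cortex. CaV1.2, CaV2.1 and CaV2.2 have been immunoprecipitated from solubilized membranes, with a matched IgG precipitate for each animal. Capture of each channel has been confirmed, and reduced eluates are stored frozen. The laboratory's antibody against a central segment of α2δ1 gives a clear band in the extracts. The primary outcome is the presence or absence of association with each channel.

The usual first choice would be to probe all eluates with the stock antibody and count blank lanes as negatives. We will not score that way, because an antibody can detect α2δ1 in the extract and beside one channel while overlooking the pool attached to another. A shared association would then appear selective. Support for this concern is limited, and differing glycosylation is an unproven explanation.

The primary probe will recognize the α2 N terminus, with δ1 as confirmation and the stock antibody as a supplement. Each eluate will supply one blot per antibody, alongside input and IgG precipitate. Gradient gels and 0.2 µm PVDF will retain both α2, at 140–150 kDa, and the small δ1 chain.

A channel will count as associated when N-terminal and δ1 signals reproducibly exceed IgG. A finding of no detectable association will require three negative probes and good channel recovery.

To assess recognition, we will calculate central signal divided by N-terminal signal from unsaturated images. Differences between channels will be rechecked with loading matched for N-terminal signal.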